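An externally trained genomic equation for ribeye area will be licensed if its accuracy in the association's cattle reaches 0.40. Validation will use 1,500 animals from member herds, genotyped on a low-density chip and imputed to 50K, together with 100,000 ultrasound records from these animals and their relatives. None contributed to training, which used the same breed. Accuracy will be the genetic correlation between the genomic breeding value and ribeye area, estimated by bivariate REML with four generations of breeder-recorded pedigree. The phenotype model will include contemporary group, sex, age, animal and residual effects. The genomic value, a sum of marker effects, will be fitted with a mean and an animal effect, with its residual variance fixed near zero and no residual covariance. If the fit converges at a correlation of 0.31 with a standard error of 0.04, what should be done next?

An estimate of 0.31 with a standard error of 0.04 has an approximate upper 95% limit of 0.39, so sampling error alone is an unlikely reason for missing the threshold. The validation animals are independent of training, the breed matches, and the phenotype model covers the main systematic effects. Random ultrasound error should enter the phenotype's residual without diluting the genetic correlation. The standard error, however, assumes that the model is right.

Fixing the genomic value's residual near zero has a rationale, since a sum of marker effects has no environmental component. But it also requires the calculated values to follow the recorded pedigree as a perfectly heritable trait would. These values come from imputed genotypes, and the parentage comes from breeders' records. Imputation errors add variation that is not faithfully inherited, while a wrongly recorded sire makes a calf's value depart from that of its supposed family. With no residual available, the model must treat both as genetic variation.

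That can inflate the genomic value's estimated genetic variance without a matching increase in its covariance with ribeye area. Much of the covariance information comes from relatives' records, and false pedigree links weaken it further. The likely result is a correlation biased downward, which neither convergence nor 100,000 records would expose. Imputation error is a real cost if customers will use the same chip, but mistaken parentage is no fault of the equation.

Could the bias change the decision? Variance inflation alone would have to be about two-thirds to turn 0.40 into 0.31. That is substantial, and the equation may truly fall short. Yet much less would bring 0.40 inside the confidence interval, and the constraint can be tested without collecting more data.

The licensing decision should wait for one reanalysis. Recorded parentage should be checked against the existing genotypes wherever possible, and the model refitted with the genomic residual variance and residual covariance estimated. If the genomic value's heritability stays near one and the correlation near 0.31, the license can be declined with confidence.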